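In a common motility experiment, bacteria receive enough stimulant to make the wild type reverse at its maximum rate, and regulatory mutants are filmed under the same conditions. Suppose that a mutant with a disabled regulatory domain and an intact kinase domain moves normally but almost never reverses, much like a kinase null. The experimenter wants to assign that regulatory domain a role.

**1. Must the domain be an activator?**

No. Losing an inhibitor under strong stimulation can also stop switching, probably through excess signal. Whether this happens in a given pathway needs testing.

**2. Which measurement would expose it?**

Titrate mutant, wild type and null from zero through the wild-type plateau. Look for a mutant that switches more than wild type at low doses and less at high doses.

**3. What separates too much signal from too little?**

Remove a nonessential amplifier from the mutant. Excess signal predicts restored high-dose switching, whereas insufficient signal predicts no rescue.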